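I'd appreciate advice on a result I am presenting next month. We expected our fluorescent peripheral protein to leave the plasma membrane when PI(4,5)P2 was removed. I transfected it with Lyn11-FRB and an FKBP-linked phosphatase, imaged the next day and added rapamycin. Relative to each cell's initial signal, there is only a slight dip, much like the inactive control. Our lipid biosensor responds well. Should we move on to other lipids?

Hold off until you know what the protein looks like without Lyn11-FRB. Simply expressing that construct can reduce membrane localization, perhaps leaving only the most firmly attached molecules. Your inactive control includes it, your scaling sets whatever remains to 100%, and the biosensor only shows that depletion worked. The evidence comes from a single protein, so test yours.

First, prepare dishes with protein alone, protein plus anchor, all components, and plain EGFP. Keep DNA totals, expression and timing alike, and leave out the biosensor, which can compete.

Second, skip rapamycin and score each cell as 100 times its mean membrane intensity over membrane plus cytosolic intensity. Compare those scores as they stand. If the anchor moves them toward EGFP, try less of it, confirming that localization recovers and biosensor release still works.

Third, whatever you find, drop the anchor and co-express constitutively active 5-phosphatase IV for around 14 hours. Include inactive-enzyme and protein-only controls, and verify separately that a PI(4,5)P2 probe leaves while a phosphatidylserine probe stays. If only active enzyme dislodges your protein, keep pursuing PI(4,5)P2, although its role could be indirect.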